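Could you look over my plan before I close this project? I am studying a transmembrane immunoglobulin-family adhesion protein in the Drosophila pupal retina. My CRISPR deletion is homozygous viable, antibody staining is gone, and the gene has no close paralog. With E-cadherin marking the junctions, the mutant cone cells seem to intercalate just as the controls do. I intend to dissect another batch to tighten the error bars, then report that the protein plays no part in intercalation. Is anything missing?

Normal-looking retinas like yours can arise in two ways. The protein may be irrelevant, or competing junctions may respond to relative adhesion, so that deleting it everywhere preserves their balance. A clean null, the lack of a paralog, and more dissections cannot separate these explanations. Spend your next batch on retinas in which mutant cells touch wild-type cells.

1. Put the same deletion on an FRT chromosome and induce small, marked clones with FLP.
2. For each ommatidium, record the position and genotype of all four cone cells and both primary pigment cells. Include the pigment cells even if your antibody shows nothing at the central junction, since the protein may work at the group's outer boundary.
3. Classify ommatidia by whether the mutant cells are losing contact (anterior and posterior), gaining contact (polar and equatorial), or surrounding the group (primary pigment cells). Split each class by whether one or both cells of the pair are mutant. This step matters most, because pooling lets insensitive positions bury a strong effect.
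4. After wild-type intercalation has finished, score each cluster as retaining its old junction, stalled at a four-way vertex, completed, or abnormally sorted. Calculate defective clusters divided by clusters scored within every class.
5. Compare each class with fully wild-type ommatidia in the same retinas and with your homozygotes. Failures concentrated in mixed clusters suggest sensitivity to differences between neighbors.
6. See whether the sensitive positions fit your staining pattern and the mosaic results for any known binding partner.

For now, report that intercalation finishes when all cells lack the protein, and that a role through differences between neighbors is untested. Normal results in well-sampled classes would let you say more. The balance explanation is inferred from limited work on two proteins, so yours may behave differently. Even a clear defect would show only that an imposed imbalance disrupts the exchange, without proving that a natural one drives it.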